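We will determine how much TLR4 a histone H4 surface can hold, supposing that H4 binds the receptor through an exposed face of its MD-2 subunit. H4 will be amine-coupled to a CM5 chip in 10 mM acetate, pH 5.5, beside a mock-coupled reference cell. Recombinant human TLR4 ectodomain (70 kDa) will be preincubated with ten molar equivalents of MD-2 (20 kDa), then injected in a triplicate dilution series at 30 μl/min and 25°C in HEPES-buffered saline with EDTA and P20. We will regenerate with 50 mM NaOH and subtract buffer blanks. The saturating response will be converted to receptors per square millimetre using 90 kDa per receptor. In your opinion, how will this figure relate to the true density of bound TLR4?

Converting an SPR response to a molecular density relies on there being one bound species of known mass, with 1 RU corresponding to roughly 1 pg/mm². That works for a purified analyte, but yours is a mixture. Even if every TLR4 acquires an MD-2, nine free MD-2 molecules remain for each complex. On your own supposition, H4 recognizes an exposed face of MD-2, and the free protein presents that face too.

Free MD-2 will therefore compete for the surface and contribute mass. The mock-coupled cell cannot subtract this, because it is real binding to H4. Going to saturation doesn't help either, since the dilution series keeps the ratio at nine to one. For the error to be minor, the complex would have to bind roughly a hundred times more tightly than free MD-2, and nothing in your model suggests that. Aggregation of free MD-2 could alter the proportions, but would not reliably remove the competition. I wouldn't expect TLR4 to be entirely absent, although the response alone couldn't tell you if it were.

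With equal affinity and access, every 100 occupied sites would carry 10 complexes and 90 free MD-2 molecules. That is 900 plus 1,800 kDa, or 2,700 kDa in total. Dividing by 90 kDa reports 30 receptors where only 10 are present.

I therefore expect your figure to overstate the TLR4 actually bound, by roughly threefold on those assumptions, and by more if the smaller MD-2 reaches sites that the complex cannot. It would also tend to understate what the surface could hold without a competitor, so it isn't a valid capacity either. Purify the TLR4–MD-2 complex by size exclusion, or use a co-expressed complex without excess MD-2, before applying the 90 kDa conversion. An MD-2-only series will confirm the competition, but cannot simply be subtracted, because both species share the same sites.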